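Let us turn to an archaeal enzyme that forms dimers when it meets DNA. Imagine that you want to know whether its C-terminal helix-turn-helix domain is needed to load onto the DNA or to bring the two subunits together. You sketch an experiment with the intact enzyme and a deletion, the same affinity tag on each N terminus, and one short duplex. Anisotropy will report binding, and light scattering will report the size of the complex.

Now, what would you conclude if the deletion neither bound nor dimerised? Most of you would say that the domain loads the enzyme, since the tag was the same in both tubes.

But the tag sits on two different proteins. We know of a basic DNA-binding enzyme whose intact form tolerates an N-terminal tag, while its helix-turn-helix deletion loses severalfold in affinity. Take the tags away and the deletion binds twenty base pairs perfectly well. Lengthen the DNA and the intact enzyme pulls ahead. So both tag and probe shape the verdict on that domain.

Does our archaeal enzyme do this? You have to measure it. Make both proteins untagged, purify them alike and clear out any nucleic acid. Titrate one nanomolar labelled duplexes of twenty, forty and sixty base pairs. Should you move into cells, put the tag on each end in turn, for both proteins.

Then take the untagged proteins to the light-scattering instrument, and judge dimerisation at lengths and concentrations where you know both are bound.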